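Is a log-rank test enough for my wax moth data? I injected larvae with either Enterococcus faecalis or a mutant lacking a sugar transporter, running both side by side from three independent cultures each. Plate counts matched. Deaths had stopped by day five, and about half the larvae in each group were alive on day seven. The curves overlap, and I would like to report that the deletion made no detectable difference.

A survival curve can hide a mild defect when the dose is so overwhelming that even a weakened strain kills every animal. That is why a negative result at a fully lethal dose needs retesting at a lower one. Half of your larvae survived the parent, however, so there was room for reduced killing to show, and injecting less is unlikely to help.

Go ahead with the log-rank test, stratified by experiment, and report time to death and final survival. If it agrees with your impression, write that no difference was detected at this dose.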